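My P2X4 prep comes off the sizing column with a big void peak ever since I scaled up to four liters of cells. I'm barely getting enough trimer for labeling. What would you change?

I'd first check whether your detergent scaled with your membranes. More material in a similar volume leaves too little detergent per protein, a common cause of aggregation on scale-up. Go back to the ratio that worked, typically about 10 mL of 1% DDM per gram of cell pellet, and clear it at 100,000 g for 45 minutes.

The next suspect is concentration before the column, since you now have more protein eluting in a sharp peak and spending longer in the concentrator. Use a 100 kDa cutoff, mix between short spins, stay around 1 to 2 mg/mL, and do several injections. Remove imidazole promptly and size the same day. Failing that, the larger culture may be making misfolded protein through poorer aeration or a late harvest, so return to your old flask size and fill volume.

To tell these apart, solubilize a small portion of the big batch exactly the old way, and run analytical SEC, using fluorescence if it's tagged. Compare that with the large prep before and after concentrating, and see where the void first appears. If even the small portion is bad, blame the cells.

If it stays marginal, try DDM with 0.1 to 0.2% CHS during extraction and 10% glycerol, or simply process four separate one-liter batches. Leave out reducing agents, as P2X4 needs its ectodomain disulfides, and don't bother rescuing the void fraction.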